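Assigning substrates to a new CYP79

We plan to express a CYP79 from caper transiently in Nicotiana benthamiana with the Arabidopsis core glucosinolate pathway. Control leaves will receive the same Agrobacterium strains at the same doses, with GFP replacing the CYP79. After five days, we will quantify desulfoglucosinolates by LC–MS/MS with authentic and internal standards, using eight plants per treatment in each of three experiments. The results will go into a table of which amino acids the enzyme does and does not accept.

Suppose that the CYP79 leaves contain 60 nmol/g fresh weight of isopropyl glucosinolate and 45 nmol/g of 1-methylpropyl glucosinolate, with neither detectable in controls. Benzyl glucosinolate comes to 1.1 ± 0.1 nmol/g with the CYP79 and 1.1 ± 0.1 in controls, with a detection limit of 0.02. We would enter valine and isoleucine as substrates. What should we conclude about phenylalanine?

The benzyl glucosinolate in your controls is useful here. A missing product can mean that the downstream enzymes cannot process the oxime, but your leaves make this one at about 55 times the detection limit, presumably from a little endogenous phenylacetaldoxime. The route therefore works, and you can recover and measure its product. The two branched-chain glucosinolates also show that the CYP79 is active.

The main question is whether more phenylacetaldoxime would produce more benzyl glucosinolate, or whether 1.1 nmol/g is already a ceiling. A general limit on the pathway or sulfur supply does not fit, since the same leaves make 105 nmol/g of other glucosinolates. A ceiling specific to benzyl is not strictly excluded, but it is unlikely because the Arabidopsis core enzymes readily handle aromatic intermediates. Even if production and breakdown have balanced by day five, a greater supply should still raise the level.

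That assumes, though, that the host contributes the same amount in both treatments. Does it? In the GFP leaves, a trace of host oxime has the core enzymes to itself. In the CYP79 leaves, it shares them with about a hundred times as much branched-chain material, and the introduced P450 may also compete with the host enzyme for electrons. The host contribution could therefore shrink or disappear while the caper enzyme supplies the rest. Its share could be anywhere from zero to the whole 1.1 nmol/g, and more replicates would only measure the total more precisely.

Enter valine and isoleucine as substrates, and list phenylalanine as unresolved, possibly a minor substrate, with both unsubtracted values beside it. Then run the same infiltration with a comparably active CYP79 that does not use phenylalanine. If benzyl glucosinolate vanishes there but persists with the caper enzyme, that points to weak real activity, which you should confirm by measuring oxime formation in microsomes given phenylalanine alone.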